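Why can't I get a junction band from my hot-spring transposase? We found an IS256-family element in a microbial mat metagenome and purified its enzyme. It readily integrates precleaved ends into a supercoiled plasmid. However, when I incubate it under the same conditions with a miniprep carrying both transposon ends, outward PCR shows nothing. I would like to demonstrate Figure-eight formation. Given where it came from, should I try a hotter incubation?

**Best answer:** Change the donor before the temperature. Miniprep DNA is largely supercoiled, and the topology that helps integration can make end joining undetectable with the very same protein.

Digest your donor with an enzyme that cuts once in the backbone, leaving the transposon ends and neighboring DNA intact. Clean it up, then add transposase. The order matters, because a later cut cannot recover joining that never occurred. Run the same quantity of undigested plasmid next to it. Support for this is limited to one family member, so let those two lanes decide.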